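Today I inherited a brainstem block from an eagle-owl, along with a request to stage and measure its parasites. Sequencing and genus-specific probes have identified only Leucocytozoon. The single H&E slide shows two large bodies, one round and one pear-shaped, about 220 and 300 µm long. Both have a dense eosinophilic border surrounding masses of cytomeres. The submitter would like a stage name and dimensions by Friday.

My first instinct is to write "megalomeronts," but I have not seen a central body, the hypertrophied host nucleus that would justify it. A vessel crammed with ordinary meronts could look just like this. The narrow end of that pear might even be a branch.

So I need to identify the border. I will request serial 2 µm sections, alternating H&E with alpha-smooth muscle actin immunostaining. Normal brainstem vessels will tell me whether the antibody worked. I am looking for labeled muscle or pericytes around each body, backed by a flat or cuboidal lining, red cells in the lumen and continuity with capillaries.

I must not lean on one finding. Capsule myofibroblasts may stain, and a torn megalomeront may contain blood. An endothelial marker is no shortcut either, as these can fail in avian paraffin sections.

If stain and structure both indicate a vessel, I will report intravascular meront clusters, label the dimensions accordingly and record occlusion or inflammation. A central body within one enlarged cell means a megalomeront. With neither, I will write "large exo-erythrocytic structure, stage undetermined." Nobody knows the error rate here, so I want consistency through the series.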